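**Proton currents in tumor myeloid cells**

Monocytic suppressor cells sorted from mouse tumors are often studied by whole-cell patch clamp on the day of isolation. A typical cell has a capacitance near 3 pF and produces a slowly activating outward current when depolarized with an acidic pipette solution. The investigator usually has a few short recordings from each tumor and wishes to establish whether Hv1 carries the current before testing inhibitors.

Amplitude and reversal criteria reject valid cells here, because currents often fall below 100 pA and leak distorts their tails. Long steps also seem poorly tolerated. Instead, use two-second ramps from −60 to +150 mV. Subtract from each sweep the line fitted to its own subthreshold segment, −60 to −30 mV, and read near +145 mV. Identify Hv1 by reversible shrinkage in acidic baths, a threshold rise near 40 mV per pH unit and, finally, roughly 75% block by 200 µM ClGBI. Verify these values locally, since they derive from one tumor model.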